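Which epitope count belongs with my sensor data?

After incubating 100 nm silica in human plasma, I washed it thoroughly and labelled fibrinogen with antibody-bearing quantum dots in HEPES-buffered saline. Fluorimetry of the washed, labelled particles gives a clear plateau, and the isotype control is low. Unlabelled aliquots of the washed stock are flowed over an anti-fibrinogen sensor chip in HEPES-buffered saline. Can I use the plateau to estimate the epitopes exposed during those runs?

Best answer: A plateau like yours arises when probe fills the reachable sites on proteins that stayed attached through washing. It therefore describes the tightly bound corona in the liquid used for labelling. Your sensor runs use the same washed stock in the same buffer, so yes, you can use it.

Trouble comes when someone applies that number to particles still suspended in concentrated plasma or serum. Labelling there may reach only about 5–20% of the buffer level, probably because a loose outer layer of protein obstructs the antibody. Your washes removed the bulk plasma before either measurement, and the running buffer supplies none.

Go ahead with the normal calculation. Take off the isotype background, read the dot concentration from a standard curve made with the same lot, and divide by the recovered particle concentration. Provided each dot carries roughly one antibody, that gives approximate accessible epitopes per particle. Describe it as a population mean for washed particles in HEPES-buffered saline, and present it beside your sensor curves.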